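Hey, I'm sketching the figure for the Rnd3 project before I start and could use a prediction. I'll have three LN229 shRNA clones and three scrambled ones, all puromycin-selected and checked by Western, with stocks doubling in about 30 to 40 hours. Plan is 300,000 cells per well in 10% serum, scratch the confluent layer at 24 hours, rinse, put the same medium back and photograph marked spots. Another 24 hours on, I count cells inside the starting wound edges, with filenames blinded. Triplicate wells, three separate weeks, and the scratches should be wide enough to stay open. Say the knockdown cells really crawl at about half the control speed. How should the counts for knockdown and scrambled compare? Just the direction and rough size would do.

Let's start with what we count: cells that crossed the original edge, plus daughters born after crossing. With similar edge densities and a gap that stays open, the number entering scales roughly with crawling speed.

Could division fake or hide the difference? We are in serum, and Rnd3 can affect proliferation, but our stocks double in 30 to 40 hours. Over 24 hours, that gives about 1.5- to 1.7-fold growth. Even if we put the two groups at opposite extremes, they differ by only about 15%, and confluence should slow both. To erase a twofold motility difference, knockdown cells would need a whole extra doubling that day, which those rates don't allow.

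If we imagine no motility defect at all, we would see counts within roughly 15% of each other, or up to 30% if unequal growth before scratching also changed edge density. That falls well short of a halving. Crowding from behind could push some cells into both wounds and soften the contrast, but probably only modestly.

So we should sketch the knockdown bar at about half the scrambled bar, roughly 40 to 65 cells for every 100 control cells. Division adds to both counts but should largely cancel in the ratio.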